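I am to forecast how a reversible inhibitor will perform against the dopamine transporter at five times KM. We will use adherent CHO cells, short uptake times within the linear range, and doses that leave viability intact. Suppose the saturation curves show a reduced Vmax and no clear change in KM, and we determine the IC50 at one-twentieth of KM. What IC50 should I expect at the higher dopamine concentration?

Dying cells would also reduce Vmax, but these doses spare them. What gives me pause is extrapolating from a carrier that is mostly waiting to one that is mostly cycling. Under load, molecules gather ahead of the bottleneck in their cycle, so an inhibitor faces a different population of binding sites. If it prefers the newly abundant form, less of it is needed.

Here dopamine supplies the load, and the form that gathers could be the inward-facing one. If my compound favours that form, answering "the same IC50" would understate its potency. I can only suspect this, because I know neither the compound's preference nor the slowest step in these cells. The roughly threefold gain possible at the serotonin transporter depends on its slow potassium-bound return, and I can't borrow that number.

Still, a reduced Vmax with no clear KM change would not prove that potency is constant, since weak residual uptake gives KM estimates loose enough to hide a real decrease. My forecast will read "apparently noncompetitive, and IC50 may be severalfold lower at high dopamine". To settle it, I'll run complete inhibition curves together at 0.05, 1 and 5 times KM, preincubating as for the saturation curves. I'll divide the low-dopamine IC50 by the high-dopamine one. A confidence interval tight around 1 would support constant potency, while one wholly above 1 would mean that dopamine strengthens the block.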